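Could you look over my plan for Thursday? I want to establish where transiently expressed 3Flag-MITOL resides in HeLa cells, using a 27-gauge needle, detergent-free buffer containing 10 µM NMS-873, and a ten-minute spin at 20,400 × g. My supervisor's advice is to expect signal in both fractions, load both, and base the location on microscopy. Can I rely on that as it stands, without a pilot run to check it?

Yes, you can skip the pilot. Under exactly these conditions, a sizeable portion of MITOL stays in the supernatant, despite its four membrane spans and despite the NMS-873, while microscopy places it on mitochondria. Looking only at the pellet would hide that portion. Its origin is unsettled, so the band alone can't tell you whether living cells contain soluble MITOL. On Thursday, blot matching cell equivalents of pellet and supernatant, and stain an intact coverslip for Flag and Tom20. Label the band "unpelleted MITOL" unless those cells also show cytosolic signal.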